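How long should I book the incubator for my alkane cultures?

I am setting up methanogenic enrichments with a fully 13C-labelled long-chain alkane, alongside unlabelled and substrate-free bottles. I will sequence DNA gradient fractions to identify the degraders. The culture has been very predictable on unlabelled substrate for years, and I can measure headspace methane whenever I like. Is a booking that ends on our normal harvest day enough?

Ending everything on the normal day assumes that your unlabelled history predicts growth on nearly pure 13C, and it may not. Labelled hexadecane can be degraded a month or two later, despite the small ordinary isotope effect. A common date then gives you weakly labelled DNA and mismatched growth stages.

Book up to twice your normal duration, and let methane decide when each treatment ends. At every reading, calculate:

Conversion = (moles of methane − moles in the substrate-free control) / theoretical moles of methane.

For hexadecane, the theoretical yield is 12.25 moles per mole added. Choose one target on the rising part of the curve, and harvest each treatment as it gets there, even if they finish weeks apart. Avoid simply leaving everything until the plateau, because cross-feeding carries label into other organisms. A candidate degrader should be enriched in heavy fractions relative to the control at similar conversion.

The delay is thinly documented and does not occur with every substrate. Plot both curves, and if they overlap, one harvest day is fine.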